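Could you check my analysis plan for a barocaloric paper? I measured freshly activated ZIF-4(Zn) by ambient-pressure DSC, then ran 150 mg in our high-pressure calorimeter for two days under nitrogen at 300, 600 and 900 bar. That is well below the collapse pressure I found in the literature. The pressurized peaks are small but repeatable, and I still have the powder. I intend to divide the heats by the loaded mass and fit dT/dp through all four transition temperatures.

Your fresh DSC run may describe a different material from the one you measured under pressure. Nitrogen enters the pores and can alter ZIF-4 lastingly within hours, even below published collapse pressures. The transition can move by tens of kelvin, and much of the powder can stop transforming, partly because it becomes a dense polymorph.

1. Rerun the recovered powder at ambient pressure. Scan well above the original transition, looking for a weak peak.
2. Collect quantitative diffraction above and below that transition. Determine the dense and untransformed fractions of the total mass.
3. Calculate the active fraction, f = 1 − w(dense) − w(untransformed).
4. Report both ΔS(total), based on loaded mass, and ΔS(active) = ΔS(total)/f. The latter is a lower bound if some inactive material escapes quantification.
5. Present the recovered powder's ambient result alongside your pressure data, and label the fresh result separately.

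Fit dT/dp to the 300, 600 and 900 bar points only. Even the recovered powder can fall off that line, probably because some gas leaves during decompression.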